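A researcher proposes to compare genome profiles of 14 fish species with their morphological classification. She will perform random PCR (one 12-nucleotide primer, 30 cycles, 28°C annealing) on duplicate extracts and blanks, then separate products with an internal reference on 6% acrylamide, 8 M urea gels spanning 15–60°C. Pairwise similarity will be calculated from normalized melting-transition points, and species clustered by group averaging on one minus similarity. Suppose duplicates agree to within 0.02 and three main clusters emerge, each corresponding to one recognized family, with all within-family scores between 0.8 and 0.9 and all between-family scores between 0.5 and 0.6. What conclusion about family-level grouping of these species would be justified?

Consider what the DNA goes through. At 28°C, the short primer binds many imperfectly matched sites, and fragments copied efficiently in the early cycles come to dominate. Chance priming, template quality or contaminating DNA could therefore influence which parts of the genome are sampled. Here, though, duplicate extracts agree within 0.02, while the lowest within-family score exceeds the highest between-family score by at least 0.2. The blanks check for reagent contamination, and foreign DNA in the tissue would have to both compete with abundant fish DNA and follow family boundaries to create this pattern, which is unlikely.

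In the gel, each fragment migrates at the temperature of its position across the gradient. Urea lowers its melting temperature, and where its least stable domain opens, it slows sharply. That partial melting is the intended measurement and depends on sequence, which survives ordinary waits and transfers. Gel differences could shift the transition, but the internal reference corrects for these, and the remaining error would need to be roughly ten times the duplicate disagreement to close the gap.

Unrelated fragments can also melt at similar positions, so some similarity arises by coincidence. This gives the scores a background level and prevents reading them as percentage sequence identity. It would not plausibly make every within-family pair more similar than every between-family pair. With such complete separation, the three clusters also don't depend on a quirk of group averaging.

She would be justified in concluding that genome profiling independently recovers the same three family-level groups as morphology for these 14 species, supporting their existing family assignments. That conclusion applies to the species sampled, and the scores alone would not establish divergence times or the evolutionary branching order within or among the families.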